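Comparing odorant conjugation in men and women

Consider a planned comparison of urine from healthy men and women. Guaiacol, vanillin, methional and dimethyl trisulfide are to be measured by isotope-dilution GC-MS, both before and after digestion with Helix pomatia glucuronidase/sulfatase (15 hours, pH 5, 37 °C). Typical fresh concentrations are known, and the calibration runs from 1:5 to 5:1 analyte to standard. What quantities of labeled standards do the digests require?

Digested urine typically contains ten to fifteen times as much methional and dimethyl trisulfide as fresh urine, although neither offers an obvious site for conjugation. Spikes predicted from functional groups therefore usually leave both above calibration.

Measure a digested pilot aliquot first. For its trial spikes, multiply fresh concentration by urine volume by expected rise: roughly twelve for the sulfur pair, ten for vanillin and 600 for guaiacol. Adjust to the measured levels, rerunning out-of-range ratios. Since the sulfur increase is unexplained, compare it between the sexes as material released or formed by treatment.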